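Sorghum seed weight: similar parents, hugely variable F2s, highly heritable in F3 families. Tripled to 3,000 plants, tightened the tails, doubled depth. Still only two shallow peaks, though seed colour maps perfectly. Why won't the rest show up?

Most likely, seed weight is controlled by many small loci, with heavy alleles split between the parents, and some are hiding each other. That explains similar parents, transgressive F2s and high heritability, which says nothing about the size of individual effects. Seed colour shows that your pipeline finds a major gene, but small loci barely shift allele frequencies, and linked loci with opposite effects cancel across the long blocks of an F2. More plants, tighter tails and extra depth mostly measure each block's net effect better. Exposing the loci inside takes more recombination.

Next, the tails may partly reflect something else. Plants with poor seed set make heavy seeds, and flowering time, height and field position affect filling. Tighter tails can concentrate these oddities. Check your records, exclude partly sterile plants and reselect on adjusted weights, or preferably on replicated F3 means, since high heritability of family means doesn't guarantee reliable single plants.

The third possibility is pool noise. If tightening left only a few dozen plants per bulk, or their DNA contributions were uneven, extra depth just rereads the same sampling error. Use 10 to 15% per tail, equally represented.

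The quickest discriminating check is to compare F3 seed weights from the high and low tail plants, using existing data if possible. If much of the gap disappears, fix the phenotyping. If it persists, split each tail into two independent pools and resequence. Large disagreements point to pooling or sampling, while repeatable shallow shifts support many small loci. Also genotype your two peaks in about 300 unselected plants to see how little or much they explain.

I wouldn't enlarge this F2 again. If phenotyping and pooling hold up, intercross a few hundred random plants for two or more generations. Don't select on seed weight yet, which could discard alleles along with their neighbours. This doesn't help in every cross, so check whether fresh bulks of the same size show new peaks, especially adjacent ones of opposite sign. Then advance 300 to 500 random families towards recombinant inbred lines, genotype them individually at low coverage, and weigh seed from replicated trials in two environments. Fit loci jointly. If the goal is heavier seed, go straight to genomic prediction with your F3 families, which needs no significant peaks.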